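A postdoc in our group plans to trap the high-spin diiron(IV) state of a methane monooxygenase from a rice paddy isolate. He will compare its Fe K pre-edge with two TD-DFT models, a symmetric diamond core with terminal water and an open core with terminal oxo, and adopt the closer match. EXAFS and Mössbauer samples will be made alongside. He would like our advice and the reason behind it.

He should add asymmetric closed models, especially one with terminal hydroxide. Such a core gives roughly quadruple the symmetric area in calculations, overlapping open cores, so his two-way comparison could call a closed core open.

It is well established that pre-edges gain intensity through 3d–4p mixing at noncentrosymmetric iron. Why this particular core gains so much is less certain. Uneven bridges with short, covalent bonds may be responsible, but the short terminal Fe–OH bond could contribute much of it. The factor itself rests on one computed model, which other data exclude for methane monooxygenase, and is not established in measured spectra. The advice holds under either explanation.

He should build every candidate in the protein, calibrate them identically and allow at least 10% in area. Next he should test Fe–Fe distances against EXAFS, tolerating about 0.2 Å, and simulate Mössbauer spectra from both predicted shifts, good to about 0.1 mm/s, with the experimental splitting. He should adopt the model that agrees best across all three measurements.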